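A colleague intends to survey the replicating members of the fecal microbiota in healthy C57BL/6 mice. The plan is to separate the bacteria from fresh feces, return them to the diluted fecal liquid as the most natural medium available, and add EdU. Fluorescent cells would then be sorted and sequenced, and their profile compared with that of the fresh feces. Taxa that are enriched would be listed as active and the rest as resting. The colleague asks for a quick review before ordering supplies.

As written, this plan will leave the sorter with nothing to collect, because mouse fecal bacteria show essentially no EdU labeling in their diluted supernatant. The essential correction is to combine that liquid with an equal volume of reduced BHI. Labeling then approaches the level in pure broth, although the blend should not be advertised as more gut-like than broth.

The bench work should remain anaerobic up to fixation. Disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine. Spin out debris for one minute at 700 × g, then bring down the cells for three minutes at 6,000 × g. Keep the supernatant and blend it 1:1 with autoclaved, reduced BHI containing hemin. Wash the cells, resuspend them in reduced PBS and dilute them 1:10 into the blend. Allow three hours at 37°C with 20 µM EdU, and carry along controls that lack EdU. Cutting the time weakens the signal, while raising the dose adds little.

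Next, fix in 40% ethanol, click with 5 µM far-red fluorescent azide, wash, and stain with SYBR Green. Take the clicked control's background away from the positive events and divide by all DNA-stained cells. Obtain this fraction for the actual cohort before booking, since the time needed is the target cell number divided by the product of that fraction, the event rate and the recovery. Sort, and sequence the positives together with the starting community, the whole incubated community and the sheath fluid.

The interpretation also needs two corrections. Expect the incubated community to be less diverse and differently composed, so a comparison with fresh feces would confuse that shift with enrichment. In addition, the unlabeled taxa cannot be listed as resting, because even fast growers can remain unlabeled.

The colleague should proceed with the 1:1 blend, compare positives with the incubated community, and interpret an absence only after confirming that the taxon can label.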